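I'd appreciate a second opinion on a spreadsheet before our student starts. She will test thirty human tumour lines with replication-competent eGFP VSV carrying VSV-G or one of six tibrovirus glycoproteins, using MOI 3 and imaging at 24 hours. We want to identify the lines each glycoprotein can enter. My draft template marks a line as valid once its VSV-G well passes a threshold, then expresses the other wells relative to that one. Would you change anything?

I would change both the validity rule and the formula. A bright VSV-G well does show that a line supports the core, but a dark one does not show the reverse. SNB-75 would fail your threshold even though the same reporter infects it efficiently through Beatrice Hill virus G. Why it restricts VSV-G-mediated entry is unsettled, but it plainly belongs in your results.

Have her fill all seven virus columns for all thirty lines. Lines like this resist some tibrovirus glycoproteins too, so trying one or two alternatives is insufficient. Make the validity cell depend on strong infection in any column.

Then replace the ratio with 100 × green cells / total cells, using uninfected wells to define green. Suppose a glycoprotein infected 40% of cells in two lines, while VSV-G infected 80% and 2%. Your template would score identical infection as 0.5 and 20.

Recheck VSV-G-negative lines with the whole set at 24 and 72 hours, next to a susceptible reference. Label those with only traces as unresolved, and report seven separate percentages for every line.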